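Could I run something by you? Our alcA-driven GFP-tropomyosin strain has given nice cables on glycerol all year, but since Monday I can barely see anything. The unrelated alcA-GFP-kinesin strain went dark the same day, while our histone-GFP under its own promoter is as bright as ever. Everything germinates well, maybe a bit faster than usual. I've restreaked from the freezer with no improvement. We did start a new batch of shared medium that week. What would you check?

I'd check the new medium for glucose. It represses alcA through CreA, which would explain why two unrelated alcA strains went dark together while histone-GFP stayed bright. Faster germination fits too, since glucose is a better carbon source than glycerol. Someone may have followed the standard minimal medium recipe, picked up the wrong stock, or added glycerol to a base that already contained glucose.

The quickest test is a glucose strip, with a known glucose medium as a positive control. Test the glycerol stock and supplements as well, and ask whoever made the batch which bottles they used. A negative strip doesn't entirely clear it, because sucrose, or rich ingredients such as yeast extract, can also lower expression.

Tonight, set up one alcA strain in the suspect batch, in medium you make yourself from independent stocks with 1% glycerol as the sole carbon source, and in that fresh medium plus 1% glucose. Include the old batch if any remains. If the cables return in fresh glycerol but stay dark in the suspect batch and the glucose control, you have your answer. Replace the batch, since adding more glycerol won't overcome repression.

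If your own medium also gives a weak signal, find out whether the old recipe included an inducer such as threonine or ethanol. Glycerol only derepresses alcA, so a forgotten inducer would make a big difference. Growing the strain on 100 mM threonine without glucose is a useful positive control, although that much expression can distort the cables, so titrate down for real experiments.

To rescue cells that are already growing, wash them two or three times into warm, glucose-free glycerol medium and allow several hours for the GFP to build up. There's no need to restreak again or adjust the microscope. Do warn the others using that batch, and flag this week's data, especially from any strain whose only copy of a gene is under alcA, because those cells will have been depleted of the protein.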